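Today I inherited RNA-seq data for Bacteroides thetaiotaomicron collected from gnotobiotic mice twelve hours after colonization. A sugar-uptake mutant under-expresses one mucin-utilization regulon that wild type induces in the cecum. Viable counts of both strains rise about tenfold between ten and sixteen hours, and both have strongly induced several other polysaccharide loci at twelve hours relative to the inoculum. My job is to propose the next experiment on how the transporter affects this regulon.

A low regulon can mislead when an uptake mutant has gone quiescent and cannot turn on any genes. This mutant, however, is multiplying through the sampling time and inducing other loci just as wild type does. It is plainly responsive, so I have no reason to build an inducible reporter to establish that.

I will proceed with the specific explanation. I will complement the transporter, delete the regulon's regulator in both backgrounds, and measure a target transcript with and without the sugar, then confirm any dependence in mice.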